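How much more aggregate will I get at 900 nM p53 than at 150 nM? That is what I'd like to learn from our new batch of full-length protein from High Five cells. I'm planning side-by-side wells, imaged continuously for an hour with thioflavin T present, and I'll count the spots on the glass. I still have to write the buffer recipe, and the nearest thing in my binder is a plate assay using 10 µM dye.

Copying that recipe would give me counts that are too low. This kind of p53 shows less aggregation when 10 or 20 µM ThT is in the reaction, and I can't assume the loss would cancel in a ratio. At 1 µM, the dye picks out single aggregates without significantly affecting their formation, and it is sufficient at both of my protein levels.

Since I'm varying protein concentration, I'll check each level first. I'll incubate wells with 0, 1 and 10 µM dye and equal solvent, then image the dyed ones after the hour. After identical washes, all get 1 µM ThT and are imaged immediately. I need obvious spots in the wells grown without dye to use them as controls.

A well that remains below its control suggests suppressed formation. A 10 µM well that trailed the 1 µM well but now catches up with the control suggests hidden spots. What I want is a well that is readable live and agrees with its control afterward.

The recipe goes into my binder with 1 µM ThT.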